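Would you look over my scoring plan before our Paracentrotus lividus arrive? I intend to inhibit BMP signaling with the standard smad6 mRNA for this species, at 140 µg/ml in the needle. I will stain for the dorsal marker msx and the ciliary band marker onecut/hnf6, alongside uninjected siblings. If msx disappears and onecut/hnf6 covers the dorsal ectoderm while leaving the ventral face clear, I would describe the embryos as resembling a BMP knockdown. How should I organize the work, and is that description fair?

A onecut/hnf6 stain shows the strip of ectoderm left between two signals, with Nodal excluding the marker ventrally and BMP excluding it dorsally. Losing BMP lets the strip widen toward the dorsal side, whereas losing Nodal lets it widen on both sides.

In Paracentrotus lividus, smad6 mRNA produces the second pattern above about 220 µg/ml, where it suppresses Nodal targets as well. Below about 180 µg/ml it leaves the ventral side intact. Your 140 µg/ml is in that lower range, so the usual BMP reading is right, and your plan can run as written.

1. Dilute the mRNA to a final concentration of 140 µg/ml in the injection solution, and record that value for the figure legend.
2. Inject part of each batch of eggs and leave the rest uninjected. Raise both groups at the same temperature so that their stages can be compared.
3. Fix some of each group at mesenchyme blastula or later, when the siblings have a distinct dorsal msx domain.
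4. Fix the remainder at gastrula, when sibling onecut/hnf6 forms a clear band.
5. Carry out the in situ hybridizations side by side, giving injected and uninjected embryos the same color development time for each probe.
6. Score msx as present or absent. For onecut/hnf6, roll each embryo so that you can see both faces, and record how far the stain extends.
7. Photograph representative embryos in matching orientations, and report how many show each pattern.

The outcome you describe is just what BMP loss predicts. Missing msx shows that the mRNA has acted, dorsal onecut/hnf6 shows that the band has taken over the vacated territory, and the clear ventral face is what this dose should leave. Go ahead at 140 µg/ml, and describe embryos with that pattern as resembling a BMP knockdown.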